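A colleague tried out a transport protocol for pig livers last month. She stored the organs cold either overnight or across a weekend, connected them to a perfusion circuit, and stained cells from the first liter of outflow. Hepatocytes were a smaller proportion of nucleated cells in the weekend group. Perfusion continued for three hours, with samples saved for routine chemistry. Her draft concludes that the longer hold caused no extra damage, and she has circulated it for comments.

The conclusion does not yet follow, because worse damage could produce the same pattern. In rat livers, severe cold injury delays the appearance of intact hepatocytes, leaving their initial share far below that seen with moderate injury. Perfusate accumulated throughout recirculation restores the expected order. The evidence is sparse even in rats, so pigs need their own validation.

She should first assay any saved early outflow for potassium and aspartate aminotransferase. High levels alongside scarce hepatocytes would point toward severe injury.

Next, she should pilot fresh, moderately injured and severely injured livers with fixed perfusion time and pressure limits. From each, she should collect the initial outflow, the mixed reservoir at the end of recirculation, and a subsequent flush. The reservoir is the leading candidate because it captures late shedding. Cells should be stained within an hour using markers verified in pigs, and reported as absolute counts and as 100 × hepatocytes / all nucleated cells. She can then judge the weekend hold using a fraction that ranks all three pilot groups correctly.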